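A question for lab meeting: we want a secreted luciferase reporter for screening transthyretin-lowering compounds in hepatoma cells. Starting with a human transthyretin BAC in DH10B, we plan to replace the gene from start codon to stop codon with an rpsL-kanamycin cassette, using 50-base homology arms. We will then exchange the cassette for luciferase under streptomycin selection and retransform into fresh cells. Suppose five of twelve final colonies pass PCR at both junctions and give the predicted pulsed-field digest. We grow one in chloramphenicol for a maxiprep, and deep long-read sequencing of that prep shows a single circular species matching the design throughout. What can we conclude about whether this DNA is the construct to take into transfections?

The step most likely to mislead here is streptomycin selection, because anything that disables rpsL survives, including point mutations and deletions between human repeats. That could explain the seven failures. It cannot readily explain a clone with both junctions, the predicted digest and a matching sequence throughout.

I next wonder about the 50-base arms. Much shorter arms would recombine poorly, while much longer ones would offer diminishing gains. Either way, arm length affects how often a correct clone appears, and has no further bearing once that clone has been sequenced. Errors in the arm oligonucleotides would show in the same reads.

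Could a correct BAC be accompanied by an unmodified one? Retransformation should have separated them, and the sequencing found one species. With shallow coverage I would doubt that finding, but at high depth only a rare variant should escape, and a trace contaminant is unlikely to affect a bulk transfection. Long reads also span most repeats that would conceal a rearrangement.

Growth time deserves a thought, since prolonged passage could let a deleted BAC take over. However, the material sequenced was the maxiprep itself, after expansion. The evidence therefore describes the very tube we will use, and another digest or more colony PCR would add almost nothing.

What sequence cannot establish is performance. Replacing everything from start to stop removes the transthyretin signal peptide and introns, so I am assuming the design uses a luciferase with its own secretion signal. The reporter should reflect regulation through the retained flanking and untranslated sequences, but could miss compounds acting on splicing, the coding RNA or the protein. Those are limits of the chosen design and give no reason to doubt its assembly.

I would conclude that this is the intended construct and take this prep into transfections, handling it with wide-bore tips to limit shearing. In the first transfection I would confirm that luciferase in the medium rises above mock-transfected background. I am very sure of the DNA's identity, and reasonably optimistic about expression.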